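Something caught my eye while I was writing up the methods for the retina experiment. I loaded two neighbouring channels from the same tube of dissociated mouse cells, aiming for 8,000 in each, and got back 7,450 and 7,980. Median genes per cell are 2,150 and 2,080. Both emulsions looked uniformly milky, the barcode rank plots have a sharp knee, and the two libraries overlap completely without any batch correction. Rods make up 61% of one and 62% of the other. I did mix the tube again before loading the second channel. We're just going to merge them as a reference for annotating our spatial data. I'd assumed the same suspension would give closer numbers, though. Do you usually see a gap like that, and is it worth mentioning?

A gap like that is normal, and you can merge the libraries as planned. They differ by about 7%, at 93% and nearly 100% of your target, which is good agreement for two channels.

Even from one tube, recovery varies with pipetting, cell settling, droplet formation and where the software draws the cell-calling threshold. Remixing may have contributed, but you can't tell from two channels, and it was the right thing to do. The uniform emulsions, sharp knees, similar gene counts and matching rod fractions give no reason to suspect a clog or selective cell loss.

The difference needs no explanation in the methods, so just report the numbers. You could write: "One retinal cell suspension was loaded into two channels, targeting 8,000 cells each, and yielded 7,450 and 7,980 cells (median 2,150 and 2,080 genes per cell). These technical replicates were merged without batch correction." State whether those counts are before or after quality filtering.

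When you merge, add a channel prefix to the barcodes, since the same barcode can occur in both libraries by chance. For the spatial annotation, check that sparse populations such as ganglion and horizontal cells have enough cells to give stable profiles, ideally a few dozen or more each. If your method is sensitive to class imbalance, downsample the rods and keep all the rarer cells.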